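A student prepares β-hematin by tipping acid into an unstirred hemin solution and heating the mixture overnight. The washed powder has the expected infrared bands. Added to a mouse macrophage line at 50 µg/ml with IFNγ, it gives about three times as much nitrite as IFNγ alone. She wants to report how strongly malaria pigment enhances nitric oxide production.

Such a synthesis favors clumped nanocrystals, which infrared bands cannot distinguish from larger crystals. At this mass, expect nanocrystals to roughly triple the IFNγ response and parasite-sized synthetic crystals to double it, although these figures rest on one mouse line. Remake the batch, adding acid dropwise with stirring and annealing at 70°C. Confirm uniform 0.8–1.0 µm crystals by scanning electron microscopy, then repeat the assay. Natural pigment carries lipids and can be more active than acid-precipitated material, so test it alongside at equal heme doses before calling either result too high or too low.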